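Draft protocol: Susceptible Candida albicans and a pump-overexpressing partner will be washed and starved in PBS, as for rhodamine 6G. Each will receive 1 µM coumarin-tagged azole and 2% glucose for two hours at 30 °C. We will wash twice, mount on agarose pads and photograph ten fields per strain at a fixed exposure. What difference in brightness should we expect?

Comments: The draft changes the reporter but keeps the old reporter's incubation. An assay of export works only if something accumulates in the cells that export poorly, and conditions that ensure this for one compound need not do so for the next.

Your susceptible strain is meant to supply that bright baseline, but it will be as dark as its partner. You could wrongly decide that the extra pumps make no difference. Rhodamine's conditions fail for this azole whether or not glucose is present, probably because the cells must be growing. Rich medium separates the strains, although the probe's antifungal action can raise its own uptake during long exposures, probably through membrane damage. Please revise as follows.

1. Dilute overnight cultures 1:50 into YPAD and shake for two hours at 30 °C.
2. Add 1 µM probe directly, initially for two hours, reserving PBS for washing and mounting.
3. Require visible staining of the susceptible strain in every run.
4. Sample over time, ideally with a less potent enantiomer in parallel, and compare strains before the enantiomers' signals diverge.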